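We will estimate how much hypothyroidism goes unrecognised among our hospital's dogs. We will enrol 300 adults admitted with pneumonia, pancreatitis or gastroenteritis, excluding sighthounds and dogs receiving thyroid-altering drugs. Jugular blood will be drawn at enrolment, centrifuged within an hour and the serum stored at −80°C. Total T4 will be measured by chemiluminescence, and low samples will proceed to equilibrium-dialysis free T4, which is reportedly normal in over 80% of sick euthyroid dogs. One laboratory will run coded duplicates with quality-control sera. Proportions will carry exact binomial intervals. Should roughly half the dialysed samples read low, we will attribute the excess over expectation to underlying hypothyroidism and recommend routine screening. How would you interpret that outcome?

Several familiar causes of misleading thyroid results are already controlled. Sighthounds, with their naturally low T4, are excluded, as are dogs on interfering drugs. Prompt separation and storage at −80°C make deterioration unlikely, and equilibrium dialysis largely avoids the binding-protein artefacts of other free T4 assays. However, serious illness can truly lower free T4 in a dog with a healthy thyroid, so the interpretation rests on how many low results illness alone should produce.

The quoted figure suggests fewer than 20%, but it describes sick euthyroid dogs as a whole. Only dogs with low total T4 will reach dialysis here. Total and free T4 tend to fall together as illness worsens, so this step concentrates the very euthyroid dogs whose free T4 will read low, although studies disagree on how often it reads low in this subgroup, from rarely to more than half the time.

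As a rough illustration, suppose none of the 300 dogs is hypothyroid, 90 have low total T4, and 45 have low free T4. Free T4 is then normal in 85%, consistent with the quoted figure. Yet if nearly all of those 45 fall among the 90, about half the dialysed samples will read low without a single true case. Subtracting an expected 20% would wrongly yield about 27 hypothyroid dogs, or 9% of admissions, which would be surprisingly high for an uncommon disease in dogs admitted for other reasons. Some true cases may be present, but these measurements cannot separate them.

The outcome should be read as compatible with non-thyroidal illness alone, and it would not justify routine screening. The risk of substantially overestimating hypothyroidism is high, even though the exact expected fraction is uncertain. The one change needed is to retest dogs with low results roughly four to eight weeks after recovery, measuring total T4, free T4 and TSH, and to base the estimate on persistent abnormalities in those retested.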